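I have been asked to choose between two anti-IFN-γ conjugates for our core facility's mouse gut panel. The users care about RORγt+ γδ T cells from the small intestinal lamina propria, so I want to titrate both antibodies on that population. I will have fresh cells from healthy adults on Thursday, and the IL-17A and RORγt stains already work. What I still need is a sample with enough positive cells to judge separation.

Ordinarily I would use PMA/ionomycin alone, but it draws almost no IFN-γ from this population, so both antibodies would look useless. IL-12 priming would still miss many IL-17A/IFN-γ double producers.

I will give the cells mouse IL-23 at 40 ng/mL for 3 hours at 37°C, with no transport inhibitor. Then I will add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) for 3.5 hours before staining. Monensin alone will give my background. Evidence for IL-23's edge over IL-12 is limited, so I will also prime one aliquot with IL-12 at 20 ng/mL.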